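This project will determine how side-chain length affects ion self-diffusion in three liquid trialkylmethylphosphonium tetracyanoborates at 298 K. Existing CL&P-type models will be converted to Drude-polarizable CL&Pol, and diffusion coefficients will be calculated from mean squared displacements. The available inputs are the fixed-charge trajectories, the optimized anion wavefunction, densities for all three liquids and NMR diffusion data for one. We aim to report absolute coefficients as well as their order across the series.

Anion charges will be recalculated by atomic dipole moment corrected Hirshfeld (ADCH) analysis in Multiwfn. Conventional CHELPG charges risk anion aggregation and an approximately four- to sevenfold underestimate of diffusion under polarization, even where fixed-charge behavior is reasonable.

Equivalent atoms will be averaged to satisfy q_B + 4q_C + 4q_N = −1. These unscaled charges will be entered before Drude generation and preserved as core–Drude sums. Lennard-Jones well-depth scaling will apply exclusively to cation–anion pairs, as verified in the generated coefficients, because broader scaling lowers density and accelerates diffusion by an order of magnitude or more.

Production will require agreement with measured density and available diffusion data, with no marked growth in anion–anion close contacts over the fixed-charge trajectories. Correct cation ordering will not count as validation, since it can survive faulty charges. Slow, clustered systems will be rerun varying only anion charges, while fast, underdense systems will prompt a scaling audit. Because the approach has support from few liquids, each salt will be checked separately.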